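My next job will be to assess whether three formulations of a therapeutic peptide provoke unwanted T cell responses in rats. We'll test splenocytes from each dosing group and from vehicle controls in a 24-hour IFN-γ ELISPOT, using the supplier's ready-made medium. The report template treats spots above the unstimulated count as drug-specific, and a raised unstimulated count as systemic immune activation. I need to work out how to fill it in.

I can't fill in that activation box from unstimulated counts alone. In mouse splenocytes, a proprietary assay medium can raise them in one immunization group and leave another clean. I don't know that rat cells do likewise, but it is reason enough to check before blaming a formulation, however quiet the vehicle controls are. Subtracting a large background could also hide drug-specific cells.

I'll bank cells from each rat and keep the supplied medium if every baseline is low. If some are high, I'll divide cells from those rats and from quiet ones between that medium and RPMI with no serum, adding 2 mM glutamine, 0.1 mM nonessential amino acids, and routine pyruvate and penicillin-streptomycin. Both halves get equal cell numbers and 24 hours with drug peptide, irrelevant peptide, no peptide or a positive control.

If peptide responses fade, I'll examine viability and the positive wells. If both baselines remain high, I'll pursue handling and activation in the animals. If only RPMI lowers the baseline and responses persist, I'll move all groups into it and enter the background as medium-dependent.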